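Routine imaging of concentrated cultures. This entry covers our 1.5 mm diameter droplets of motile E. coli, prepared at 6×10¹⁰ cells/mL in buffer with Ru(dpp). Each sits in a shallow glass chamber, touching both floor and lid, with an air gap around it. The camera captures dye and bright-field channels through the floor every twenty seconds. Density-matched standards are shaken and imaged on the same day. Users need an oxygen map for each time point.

1. Find the dense centre in bright-field first. Anoxic cells sink there and obscure the dye, falsely indicating oxygen. Shaken standards will not dependably cancel this.

2. Check at high magnification that those cells have stopped, since crowding alone does not establish settling.

3. Redraw the boundary on every frame, because cores can appear within minutes and later shrink.

4. Mask the interior and mark it "inferred anoxic", as its brightness is untrustworthy.

5. Apply the calibration solely to the motile shell, where cells remain vertically mixed. Expect nearly zero oxygen beside the mask.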